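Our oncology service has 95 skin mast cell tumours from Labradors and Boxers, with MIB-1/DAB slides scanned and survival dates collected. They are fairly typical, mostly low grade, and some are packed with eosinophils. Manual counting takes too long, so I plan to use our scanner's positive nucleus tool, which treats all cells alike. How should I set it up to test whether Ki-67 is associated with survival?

Make strongly stained nuclei per mm² your main readout. Eosinophils and neutrophils frequently pick up a little nonspecific DAB, and a simple brown-or-blue setting calls them positive. Since most mast cell tumours cycle slowly, granulocytes can easily score positive more often than the tumour cells, pushing up an index you might expect them to dilute. Total positive density contains the same false counts.

1. Draw around the full tumour, cutting out ulcerated tissue, adnexa, big vessels and lymphoid clusters.
2. Have each case rated for inflammatory cells relative to tumour cells: negligible (under 1%), mild (1–10%) or marked (over 10%).
3. Set the tool to average DAB over the middle of each nucleus, avoiding edge signal.
4. Create four bins. Where 0 is darkest on a 0–255 scale, try below 70 for strong, 70–120 for moderate, 120–170 for weak and above 170 for negative. If your program uses OD = log10(255/value), strong begins at about 0.56.
5. Calibrate on your eosinophil-packed slides, which is the step that matters most. Identifiable granulocytes should miss the strong bin, while clearly labelled mast cell nuclei should reach it. Check any differences in protocol or scanner before freezing the settings. Should the granulocytes prove unstained, expect dilution and less benefit from this restriction.
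6. Divide the strong count by the outlined area in mm². Export the other bins and percent positive as well, since some proliferating tumour cells are pale.
7. Review overlays in inflamed patches and count a subset manually. Mark heavily inflamed cases as unreliable, and fit your survival model with and without them.

Treat the survival analysis as exploratory, and do not apply manual hotspot cutoffs. Dark staining probably favours tumour cells, but you would need KIT and Ki-67 double labelling to confirm that.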